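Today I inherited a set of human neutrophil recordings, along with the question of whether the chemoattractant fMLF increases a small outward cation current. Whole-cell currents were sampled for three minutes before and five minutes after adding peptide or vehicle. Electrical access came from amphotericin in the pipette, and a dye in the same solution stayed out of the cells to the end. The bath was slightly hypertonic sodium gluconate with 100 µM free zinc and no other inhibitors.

A current that grows over minutes in a neutrophil makes me ask how the cell was accessed. After the patch is ruptured, dialysis brings up LRRC8A anion current despite a hypertonic bath, and gluconate carries enough of it to distort a small signal. That is when I would want NPPB on the rig.

Here the access was through amphotericin pores, and the excluded dye shows that the patches held. These cells were never dialyzed in the conventional way, so that trigger is missing. I see no reason to repeat the experiments with a blocker and take on its side effects.

The normal before-and-after comparison will do. After confirming steady series resistance and applying the junction correction, I will average the last minute of baseline and subtract it from the current in a fixed window after addition. I will use the same voltage and window for vehicle cells. Then I will compare the two sets of changes, normalized to capacitance, with donors as the independent replicates.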